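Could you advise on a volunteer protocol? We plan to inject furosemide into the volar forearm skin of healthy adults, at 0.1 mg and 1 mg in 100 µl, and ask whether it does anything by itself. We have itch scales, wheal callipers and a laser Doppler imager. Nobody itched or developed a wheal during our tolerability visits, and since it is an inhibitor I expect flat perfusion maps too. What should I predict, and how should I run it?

Predict flare at every injected site. Vessels can dilate through unfelt nociceptor activity or a direct action of the solution, so your tolerability visits say little about perfusion. Expect around 3 cm² with saline, about 1.5 cm² more with your low dose, and approximately double the saline area with your high dose.

1. Pair each dose with 100 µl of saline on the opposite arm. Comparing only with baseline would credit the drug with the injection's effect.
2. Capture about 25 cm² before injecting, then once a minute for ten minutes. Score itch and wheal separately.
3. Count adjoining pixels around the puncture that exceed that site's baseline mean plus two standard deviations, and multiply by pixel area.
4. Follow each person's drug-minus-saline difference over time, and see whether it rises with dose.

Not every laboratory finds the same thing, and my sizes are rough, so verify them in a pilot and use its paired variability to plan recruitment. Complete these measurements before adding any challenge, or the drug's own flare could pass for sensitisation.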